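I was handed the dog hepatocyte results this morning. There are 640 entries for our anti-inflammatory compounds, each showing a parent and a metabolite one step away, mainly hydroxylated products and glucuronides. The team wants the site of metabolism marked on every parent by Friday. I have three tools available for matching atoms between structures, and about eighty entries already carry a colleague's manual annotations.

I cannot simply pick whichever tool runs first. Nothing in these entries supplies the extra oxygen or sugar, and RXNMapper may borrow parent atoms to build them, creating false sites. That is the suspected reason it falls well behind maximum common substructure alignment here, although LocalMapper keeps pace. I will use the substructure alignment. Since that ranking is not widely established, I will score all three against the manual annotations, keeping exact, partial and neighbour-only results apart. Mere overlap would flatter RXNMapper. Then I will examine partial hits for borrowed atoms.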